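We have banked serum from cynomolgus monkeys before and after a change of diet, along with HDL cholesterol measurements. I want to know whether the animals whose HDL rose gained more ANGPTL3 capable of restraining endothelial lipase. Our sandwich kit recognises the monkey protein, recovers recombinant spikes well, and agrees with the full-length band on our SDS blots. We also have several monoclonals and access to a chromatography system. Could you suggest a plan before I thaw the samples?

Measure trimers specifically. ANGPTL3 must trimerise to inhibit this lipase, and recombinant standards are mostly trimer, but human serum appears to contain mostly full-length monomer. A two-epitope kit counts both and can overstate trimers more than twofold. SDS separates the chains, and spike recovery only shows that added trimer is detected. The human evidence is limited, and monomer inactivity is inferred from mutants, so establish the pattern in your monkeys.

1. Choose an N-terminal monoclonal that binds monkey ANGPTL3. Biotinylate one portion for capture and label another for detection. Using the same clone is the essential step, because capture blocks a monomer's only epitope.

2. Calibrate with wild-type monkey protein whose trimer content you have checked by blue native PAGE or mass photometry. For intact trimers of about 190 kDa, divide ng/mL by 190 to obtain nM.

3. Separate pooled serum on Superdex 200 and assay the fractions for trimer, total ANGPTL3 and ANGPTL3/8. If monkeys resemble humans, expect one early trimer peak, ANGPTL3/8 slightly later, and a larger, overlapping monomer peak in the total assay. A late C-terminal fragment may also appear.

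4. Repeat after separately spiking wild type and a trimerisation-defective mutant, such as human L124A if your antibodies bind it. Wild type should raise the trimer peak. The mutant should raise the second total peak while barely changing the trimer signal.

5. Confirm the monomer by immunoprecipitation and blue native PAGE. Column markers can mislead because serum monomer can elute unexpectedly early.

6. Test purified ANGPTL3/8, whose two ANGPTL3 chains could bridge your antibodies. Correct for any signal or change clone.

7. Assay samples taken after matched fasts, and relate HDL change to trimer change. Also report total ANGPTL3, ANGPTL3/8 and the trimer-to-total ratio in matching units.

Larger oligomers will count as trimers, and these concentrations cannot be converted into percentage inhibition in the animals.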